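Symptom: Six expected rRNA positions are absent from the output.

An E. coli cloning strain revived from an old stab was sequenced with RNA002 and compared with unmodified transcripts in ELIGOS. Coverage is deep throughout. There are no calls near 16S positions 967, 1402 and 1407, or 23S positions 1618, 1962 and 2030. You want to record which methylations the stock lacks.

Ask whether wild type gives a call at each position, because chemically identical sites can differ in visibility. The three m5C sites, m4Cm1402 and m6A1618 normally go uncalled, so record those five as undetermined. However, m6A2030 normally appears, so its absence suggests reduced RlmJ methylation. Compare its error rate with wild type and the transcript. If it has fallen towards the transcript's, sequence rlmJ with its promoter and confirm with a site-specific assay. Experience varies between laboratories, so verify this pattern on identically processed wild type, ideally the parent.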